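Ethidium is a small dye that lights up a cell's nucleus once it gets inside. People use it to show that the P2X7 receptor has opened a large membrane pore. Yet some cells admit ethidium, by an unknown route, while shutting out a bigger dye. They pass the easy test and fail the demanding one.

Now take a mouse retrovirus, which copies its RNA into DNA within a protein core. In a test tube, you might judge your buffer by how many cores survive. But some additives preserve cores while copying stays poor, and nobody knows why.

In both cases the observation is true, but it covers only part of what the claim requires. Keep that in mind for this plan.

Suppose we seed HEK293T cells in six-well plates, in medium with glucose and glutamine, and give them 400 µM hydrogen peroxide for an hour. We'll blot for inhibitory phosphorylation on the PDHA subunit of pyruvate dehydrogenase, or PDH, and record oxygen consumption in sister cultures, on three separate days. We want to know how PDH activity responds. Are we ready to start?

Notice that neither measurement is the reaction we care about. Evidence that stops short of a function will flatter it whenever an unobserved requirement fails. Dephosphorylated PDHA is our intact core, apparently ready for work. Oxygen consumption is our ethidium, a signal obtainable another way, here by burning glutamine. Together they could persuade us that PDH has been activated.

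What no analogy could tell you is that activity may actually fall. Peroxide can reversibly oxidise three cysteines on another subunit, DLAT, and that inhibition can outweigh the loss of phosphate. Laboratories have had mixed results, so we must check our own cells.

Before starting, then, add a direct activity assay. Isolate mitochondria with phosphatase inhibitors, check the buffers for reductants that could erase the inhibition, and normalise activity to protein. Record respiration with and without a glutaminase inhibitor, and let the enzyme assay decide which way PDH moved.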